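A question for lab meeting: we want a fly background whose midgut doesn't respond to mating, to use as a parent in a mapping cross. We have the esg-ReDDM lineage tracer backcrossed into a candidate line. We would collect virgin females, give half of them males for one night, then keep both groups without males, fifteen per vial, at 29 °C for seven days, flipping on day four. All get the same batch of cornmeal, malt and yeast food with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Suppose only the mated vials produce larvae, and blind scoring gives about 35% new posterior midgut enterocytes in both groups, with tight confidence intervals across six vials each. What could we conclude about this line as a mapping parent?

Larvae in only the mated vials show that mating occurred and that the virgins were virgins. Blind scoring and six vials per group make bias or noise a poor explanation for the match. One night with males should suffice, since stored sperm keeps supplying sex peptide for days. A few unmated females would dilute a response but hardly erase it.

The value itself bothers me. Replacing or adding 35% of enterocytes in a week seems high for an unstressed virgin gut. Equality could mean that mated females failed to respond, or that something raised the virgins to meet them. A much longer chase would drive both groups towards complete labelling, but 35% is well short of that ceiling.

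The temperature is needed for the tracer, and the preservative doses are ordinary and shared. Yet food from one batch only starts out identical. With daily flips, neither larvae nor microbes would have much time to change it. With four days at 29 °C and fifteen flies seeding the surface, both would. Larvae churn and graze the mated vials, whereas the undisturbed virgin food can grow a bacterial film, which these mainly antifungal preservatives need not prevent.

That difference could act in exactly the misleading direction. Ingested bacteria can damage enterocytes and stimulate stem cell division, so virgins might reach 35% through microbial stress while mated females reach it through a normal mating response. Every replicate would share the confound, leaving the intervals tight. Intrinsically fast turnover in this background could also give the result, and these data cannot separate the two. A cross founded on them risks mapping sensitivity to stale food.

I would conclude that the line is not yet shown to be a nonresponder, and I am confident of that, although the bacterial explanation is only a suspicion. Before crossing, I would repeat the comparison with daily flips for both groups and a known responsive ReDDM background alongside, accepting the candidate only if it stays flat while that control responds.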